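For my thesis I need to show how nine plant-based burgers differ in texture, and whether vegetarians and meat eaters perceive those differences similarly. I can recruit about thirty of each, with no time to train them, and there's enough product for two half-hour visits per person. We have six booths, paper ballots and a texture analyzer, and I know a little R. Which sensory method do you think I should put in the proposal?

I'd propose check-all-that-apply (CATA), with a texture vocabulary. It needs no training, works on paper and lets you compare the groups on identical terms.

1. Pilot about 15 to 20 terms, such as firm, juicy, chewy, crumbly and fibrous, with a few people from each group.
2. Have everyone taste all nine burgers, five at one visit and four at the other, in an order balanced across both visits and matched between groups.
3. Standardize cooking, portion size and serving temperature. Serve plain quarters with three-digit codes, and vary term order between people.
4. In R, use Cochran's Q for each term and correspondence analysis (FactoMineR) for the map. Compare group maps with multiple factor analysis, and test burger-by-group interactions in term use with logistic mixed models, with assessor as a random effect.
5. One group may tick chewy where the other ticks firm, so also calculate Euclidean distances between burgers from each group's term proportions and correlate the two sets of 36. A high correlation suggests they find the same burgers alike or different, whatever the words. Plot them, since one odd burger can drive it.
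6. Run texture profile analysis on six to ten cooked patties per product as supporting evidence.

Thirty per group will reveal only fairly large disagreements, so report confidence intervals and don't treat nonsignificance as proof of similarity.

If your pilot shows that the burgers share attributes and differ mainly in degree, use rate-all-that-apply, adding a three-point intensity scale. Flash profiling is better for capturing people's own vocabulary, but requires keeping all nine burgers hot at once.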